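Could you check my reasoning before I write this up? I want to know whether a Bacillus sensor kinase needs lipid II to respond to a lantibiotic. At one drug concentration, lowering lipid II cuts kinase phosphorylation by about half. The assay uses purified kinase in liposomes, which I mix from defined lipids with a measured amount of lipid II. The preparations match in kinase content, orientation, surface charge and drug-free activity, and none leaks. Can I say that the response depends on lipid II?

Yes, that is a sound reading. A weaker signal becomes ambiguous when you lower a target by overproducing an enzyme that consumes it in living cells. The extra catalysis may disturb the whole pathway and dampen a reporter even while growth looks normal. Such an experiment needs a shift in the half-maximal dose that is absent for drugs with other targets.

You set the lipid II content by mixing purified components. There is no consuming enzyme or biosynthetic pathway to disturb, so go ahead with the ordinary comparison.

1. Subtract drug-free phosphorylation from the treated value for each preparation.
2. Express the difference per amount of kinase.
3. Calculate the ratio of the low-lipid II response to the high-lipid II response, with a confidence interval from independent liposome batches.

Report that the response depends on lipid II at this dose in these membranes, without claiming direct binding. Findings on target-dependent sensing vary among laboratories, so check that yours repeats with a fresh protein preparation.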